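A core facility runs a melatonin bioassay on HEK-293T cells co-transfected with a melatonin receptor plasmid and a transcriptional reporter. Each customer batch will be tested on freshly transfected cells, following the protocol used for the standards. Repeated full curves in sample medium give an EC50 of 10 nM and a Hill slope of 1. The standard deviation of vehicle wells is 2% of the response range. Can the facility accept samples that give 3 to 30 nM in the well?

A calibration curve adds up the responses of cells carrying many different plasmid loads, so it describes cells prepared in that particular way. Trouble arises when a transient curve stands in for a future stable line, whose sensitivity may be far better. Here the service itself uses the same transient preparation. There is no change of format, and the existing curve is the right one.

Let f be the fraction of the response range reached at concentration c. For a slope of 1, f = c/(c + EC50), which rearranges to c = EC50 × f/(1 − f).

Detection requires a rise of three vehicle standard deviations, so f must exceed 0.06. The detection limit is therefore 10 × 0.06/0.94, or about 0.64 nM.

At 3 nM, f is 0.23, and at 30 nM it is 0.75. The requested interval clears the threshold and stays below saturation, so the facility can accept the samples. It should include standards and vehicle with every transfection and interpolate each batch from its own curve.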